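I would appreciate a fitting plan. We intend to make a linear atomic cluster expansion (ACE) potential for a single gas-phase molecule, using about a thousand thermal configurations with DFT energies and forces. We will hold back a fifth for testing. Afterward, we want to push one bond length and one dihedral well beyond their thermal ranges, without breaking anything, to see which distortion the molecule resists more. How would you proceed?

The usual approach is to subtract the average training energy and pick the lowest test error, but that rewards interpolation when your question requires extrapolation. Mean-referenced ACE scores slightly better on thermal frames and can still go badly wrong outside them. For azobenzene, it predicts an unphysical energy drop along a torsion that breaks no bonds. Referencing to isolated atoms carries that curve sensibly much further. For ethanol's O–H stretch, it also gives qualitative agreement with DFT that mean-referenced and force-only fits lack.

The responsible ingredient is the one-body term, although its mode of action hasn't been pinned down. Build your fit around it.

1. For every element Z in the molecule, run one isolated atom with the same electronic structure settings as your configurations. Call its energy E0(Z).
2. Freeze the one-body terms at those energies. With N_Z atoms of each element, your target becomes E_total − Σ_Z N_Z E0(Z). Make sure that no later step removes its mean, or you will be back where you began.
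3. Include both energies and forces in the fit. Forces alone carry no information about the energy reference.
4. Apply the penalty λ‖Γc‖² to the coefficient vector c, with each diagonal entry of Γ estimating a basis function's pth derivative. Locate the λ that minimizes force error, then increase it slightly. Ethanol's stretch becomes much smoother this way, while force errors rise somewhat.
5. Run about ten reference calculations along each of your two coordinates, extending past the training range. Wherever the model fails, add training configurations and examine a fresh scan.

The last step matters because the demonstrated gain is qualitative and confined to the two coordinates I described. Your molecule may behave differently, and a close ranking of the two distortions should rest on the DFT values. Go with the fixed atomic references, and pay the small price in test error.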